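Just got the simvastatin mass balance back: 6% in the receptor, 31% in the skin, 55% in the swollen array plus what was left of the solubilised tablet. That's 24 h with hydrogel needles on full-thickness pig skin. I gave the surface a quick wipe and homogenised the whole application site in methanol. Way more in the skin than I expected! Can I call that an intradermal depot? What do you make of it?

I wouldn't call it a depot yet. Lipophilic simvastatin could well accumulate in full-thickness skin, and 92% recovery is respectable, but your 31% also includes anything left on the surface or in broken needle tips. A quick wipe won't reliably remove precipitated drug.

On the next run, I'd do the following:

1. Inspect the array and skin under magnification before wiping. Pick out any gel fragments and assay them separately. If you still have this run's arrays, check for missing tips now. Tablets rich in HP-β-cyclodextrin can make Gantrez/PEG needles shed their tips, so if that's your pairing and tips are missing, try PVA/PVP crosslinked with citric acid.
2. Wash the surface three times with mild surfactant, swab it and take two tape strips, assaying everything. Process a site straight after brief contact with dissolved tablet to show what the cleaning misses.
3. Remove the stratum corneum with about 15 to 20 more strips, then extract epidermis and dermis separately. Horizontal cryosections are better if you want a depth profile.
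4. In parallel cells, remove the patch at 24 h, clean the skin and continue for 24 to 48 h with fresh receptor. Dermal drug falling as receptor drug rises would support a depot.

Confirm sink conditions too, because poor receptor solubility holds drug in skin, and measure simvastatin acid, since the lactone hydrolyses. Excised skin also lacks blood flow, so it can overstate retention. For now, report "31% skin-associated drug at 24 h".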